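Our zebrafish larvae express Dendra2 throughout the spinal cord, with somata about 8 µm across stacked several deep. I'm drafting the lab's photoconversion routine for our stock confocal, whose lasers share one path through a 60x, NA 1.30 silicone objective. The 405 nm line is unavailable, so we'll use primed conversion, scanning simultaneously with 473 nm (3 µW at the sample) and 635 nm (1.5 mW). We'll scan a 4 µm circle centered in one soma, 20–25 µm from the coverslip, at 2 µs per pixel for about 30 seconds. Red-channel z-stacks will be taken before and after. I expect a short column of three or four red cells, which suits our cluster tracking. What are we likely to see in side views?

A column needs the cells above and below your target to receive enough of both colors to convert. The beams share a path, so they do overlap all the way through the tissue, and Dendra2 is present throughout. What we haven't established is whether that overlap is bright enough to matter.

With NA 1.30 in tissue of index about 1.38, the cone's half-angle is roughly 70°. At the center of the next soma, 8 µm away, the light has spread to a radius of about 20 µm. That covers over 1,000 µm², while your scanned circle covers about 13 µm². So the time-averaged intensity of each color there is around a hundredth of that in the target. Even if the beams underfill the objective and the effective angle is only 45°, it's about a sixteenth.

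Primed conversion also needs two absorptions, blue and then red, so below saturation the rate follows the product of the intensities and falls faster still. The primed state lasts milliseconds, much longer than your pixel dwell, and 1.5 mW could well saturate the red step. But even then, conversion would follow the blue dose, which already drops steeply, and you're supplying only 3 µW.

Could 30 seconds let the neighbors catch up once the target is fully converted? Their nearest edges, about 4 µm from focus, might pick up some red. Averaged over a whole soma, though, the dose stays far lower, so I'd expect a faint fringe at most. Scattering and aberration could stretch the focus, but 20–25 µm into a transparent larva with well-matched silicone immersion is too shallow to turn a roughly micron-long focus into a 30 µm column.

Finally, converted protein will diffuse during the scan. Assuming it's the usual soluble Dendra2, that fills the target soma and its processes, but it's too large to cross into neighbors through gap junctions.

So in side views I'd expect one bright red soma, with the cells above and below staying essentially green. To get your cluster, write the routine to focus on and convert each of the three or four somata in turn, and use the z-stacks you already planned to confirm which cells are labeled.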